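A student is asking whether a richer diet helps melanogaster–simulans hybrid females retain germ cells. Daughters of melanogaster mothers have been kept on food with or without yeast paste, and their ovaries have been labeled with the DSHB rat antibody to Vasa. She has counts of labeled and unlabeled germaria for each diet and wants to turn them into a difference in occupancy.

Subtracting these percentages could erase a real dietary benefit. A germarium counts only if it is both occupied and detected, so apparent occupancy equals true occupancy times detection probability. This monoclonal sees melanogaster Vasa alone, yet hybrids have shown only simulans Vasa through stage 3. Detection may therefore approach zero on both diets, shrinking the difference with it.

Restain with an antibody proven on both parents' germaria, then compare occupied fractions. Because evidence for this timing is limited, co-stain with the monoclonal to check it on each diet.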